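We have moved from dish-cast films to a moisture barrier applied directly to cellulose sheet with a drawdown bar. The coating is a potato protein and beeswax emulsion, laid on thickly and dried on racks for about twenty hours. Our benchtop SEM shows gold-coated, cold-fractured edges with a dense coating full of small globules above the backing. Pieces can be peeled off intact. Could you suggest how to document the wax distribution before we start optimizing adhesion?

Most people would begin by taking more fracture images and counting globules at different depths. That counts only wax with a recognizable shape. Gold-coated fractures mainly display relief, so a wax-rich band can blend into the protein beside it. Such a band could lie against the cellulose, where it might affect adhesion. I would proceed as follows, giving step 3 the most care.

1. Dissolve Sudan III in the melted beeswax before making the emulsion. Keep your backing, wet thickness and drying schedule, and prepare a coating without wax as well.
2. Keep a vial of the dyed emulsion at rack temperature for at least twenty hours. A colored cap signals a tendency to separate, but cannot tell you where wax ends up in the coating.
3. Cut thin cross-sections with the backing attached, avoiding heat and solvents that would move the wax. Use differential interference contrast at around 200× to seek dye-rich bands at both the exposed face and the cellulose boundary. Check the wax-free sample for similar fringes, since edges create optical effects of their own.
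4. Peel some coating and image its two faces separately by SEM at 1000–2500×. Visit several areas, looking for porous crusts or uneven deposits on protein particles. Inspect the uncovered backing too, in case wax stayed behind.
5. Measure gloss, water contact angle and water vapor permeability against the wax-free version. A duller, less wettable, less permeable coating is compatible with surface wax, but roughness and lipid chemistry also influence these properties.

If you find bands as well as globules, describe the coating as partly stratified with some wax dispersed inside. If dye extends through the depth and the surface checks concur, call it dispersed.

There is little evidence on how often layers are overlooked, and your coating may have none. Quicker drying, smaller droplets or an emulsifier could change the outcome, so repeat the sections whenever you alter those.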